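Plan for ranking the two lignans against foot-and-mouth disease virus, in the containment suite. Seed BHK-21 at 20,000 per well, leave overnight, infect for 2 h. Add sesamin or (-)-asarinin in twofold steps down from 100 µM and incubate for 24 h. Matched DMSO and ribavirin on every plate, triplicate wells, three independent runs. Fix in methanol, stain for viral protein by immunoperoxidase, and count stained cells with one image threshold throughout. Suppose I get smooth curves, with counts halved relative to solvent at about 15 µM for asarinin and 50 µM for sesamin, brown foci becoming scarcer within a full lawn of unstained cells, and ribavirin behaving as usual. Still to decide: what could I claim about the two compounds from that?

My first thought is that fewer stained cells could simply mean fewer living cells, if the lignans poison BHK-21. To halve the count that way, though, they would have to remove about half the monolayer, and the foci are disappearing within a full lawn. Subtler metabolic stress could slow viral replication without detaching cells, so I can't quote a selectivity index, but gross toxicity doesn't fit what is seen.

Next I wonder whether the compounds could suppress the peroxidase reaction. They would need to remain in the wells during colour development, and methanol fixation and washing should extract these small lipophilic molecules. I would also expect interference to make all the foci paler, rather than scarcer.

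Solubility could matter near 100 µM, since both are poorly water-soluble. If some sesamin precipitated, its nominal potency would understate its true potency. But about two-thirds would have to be unavailable at 50 µM, with asarinin unaffected, to erase the gap. Smooth curves that keep falling argue against such a ceiling.

I would claim that both lignans reduce foot-and-mouth disease virus infection in BHK-21 cells when added after infection, and that (-)-asarinin is roughly three times as potent, with half-maximal concentrations of about 15 versus 50 µM and no evident monolayer loss. The result doesn't identify a target or distinguish reduced replication from reduced spread. A viability curve on uninfected cells would add the selectivity index, but I would expect the ranking to stand.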